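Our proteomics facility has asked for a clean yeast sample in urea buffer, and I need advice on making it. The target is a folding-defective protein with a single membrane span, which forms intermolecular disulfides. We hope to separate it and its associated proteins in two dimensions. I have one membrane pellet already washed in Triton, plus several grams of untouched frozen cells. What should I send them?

Send a new preparation from the frozen cells, and let it meet no detergent until it enters the complete reducing sample buffer. Triton may have made your existing pellet cleaner, but it can also merge these aggregates into larger particles that withstand urea, thiourea, CHAPS and DTT together. The facility could receive a clear extract containing little target. Reserve that pellet for reducing SDS-PAGE.

**Prepare the membranes.** Disrupt 1 g of cells in 50 mM sodium phosphate pH 7.2, 5 mM EDTA and 1 mM PMSF. Clear unbroken cells gently, for 5 minutes at 800 × g, so that the aggregates stay suspended. Then harvest the membranes at 4°C for 45 minutes at 16,000 × g.

**Rinse only if necessary.** Try 1 mL of that same buffer and repeat the spin. Adding 1 M NaCl strips peripheral proteins, possibly including large chaperones you want to see, and calls for a further rinse without it.

**Extract.** Drain the tube and start with 0.5 mL of 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT. CHAPS is tolerated in this combination, while DTT is indispensable. Give it an hour of mixing at room temperature, followed by 45 minutes at 16,000 × g and 20°C. The supernatant, with ampholytes added to 0.5%, is your sample.

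**Verify before sending.** The detergent effect is known from few proteins, and its mechanism is unproven. Boil what remains in 4% SDS with DTT and immunoblot the same percentage of each fraction. Calculate recovery as supernatant/(supernatant + pellet), comparing any rinsed sample with an unrinsed one. A parallel extraction lacking DTT, spun just as long, should leave disulfide-linked material in the pellet.

Ask the facility for a 2D blot too, because solubility does not ensure focusing. Very basic partners can escape immobilized gradients and may need a non-equilibrium run.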